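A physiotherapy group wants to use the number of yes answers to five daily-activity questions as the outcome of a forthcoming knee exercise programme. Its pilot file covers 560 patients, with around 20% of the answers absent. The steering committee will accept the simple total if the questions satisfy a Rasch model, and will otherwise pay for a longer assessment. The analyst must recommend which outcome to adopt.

The usual approach fills each gap with its most probable answer, but this can manufacture the misfit that would rule out the total. The remedy follows from how answers arise.

1. Under the model, a patient with ability θ endorses an item of difficulty δ with probability p = 1/(1 + exp(δ − θ)).
2. Among n similar patients, the yes count therefore has mean np and variance np(1 − p).
3. Losing a fraction m completely at random leaves the probability among the remaining answers at p.
4. Rounding fills the gaps with s, which is 1 when p exceeds one half and 0 otherwise. Treating p as known, the expected yes proportion becomes (1 − m)p + ms. For p = 0.6 and m = 0.2, that is 0.68.
5. This curve jumps at θ = δ. Refitting can shift a logistic curve but cannot give it a jump. In practice θ is estimated, so filled answers also depend directly on the patient's other answers.
6. Q1 compares observed and expected item counts within score groups and detects the distortion. At this level of missingness, false rejection can be more likely than not.
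7. Drawing yes with probability p instead gives (1 − m)p + mp = p. Leaving gaps empty also preserves p.

The analyst should therefore fit observed answers by marginal maximum likelihood, report those difficulties, and obtain scalability H pairwise. Any necessary filling should use random draws, restricted to patients who answered more than half the items, while retaining everyone else's responses. Complete cases offer another fit check, although they overstate mean ability if weaker patients skip more.

Since parameters are estimated and evidence across designs is sparse, calibration comes last. Simulate from the fitted model, delete 20% randomly and, separately, more often at low ability, then rerun everything. Compare rejection rate, H, reliability, latent variance and difficulty spread with undeleted results. Misfit counts against the total only if it exceeds what this pipeline produces by itself.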